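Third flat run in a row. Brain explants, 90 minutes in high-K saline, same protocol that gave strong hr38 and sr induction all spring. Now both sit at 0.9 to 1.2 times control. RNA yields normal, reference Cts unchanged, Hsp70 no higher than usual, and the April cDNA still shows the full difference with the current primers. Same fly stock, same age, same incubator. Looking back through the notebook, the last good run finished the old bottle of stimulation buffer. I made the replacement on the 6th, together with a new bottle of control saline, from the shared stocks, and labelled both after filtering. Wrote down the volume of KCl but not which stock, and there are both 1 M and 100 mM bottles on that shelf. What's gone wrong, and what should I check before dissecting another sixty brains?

You most likely used the 100 mM KCl, giving a tenth of the intended addition and too little potassium to depolarize the brains. The failure began with that bottle, and the April cDNA and normal yields largely clear the assay. The other candidates are swapped labels after filtering or a different mixing error. A simple swap should push your ratios well below one, so it fits poorly, although two bottles of control saline would fit.

1. Check the recorded volume against the recipe. Each 10 mM of added KCl needs 10 mL of 1 M stock per litre, or 100 mL of 100 mM. If your volume suits the 1 M stock, picking up the wrong bottle would explain everything.

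2. Measure both salines before discarding them. A potassium electrode or blood gas analyser gives the direct answer, though you may need to dilute the sample. Otherwise, compare conductivity or osmolality with a small, correctly made batch. Every missing 10 mM of KCl costs nearly 20 mOsm, so the shortfall should be obvious.

3. Remake both buffers regardless, weighing the KCl from powder in case the shared stock is itself wrong. Tick off each ingredient, especially calcium, which the response depends on, and check pH and osmolality.

4. Run a small test with fresh control, fresh high-K and the suspect high-K for the usual 90 minutes. Two pools of three or four brains each should reveal a strong hr38 and sr response, and cost about twenty brains.

If only the fresh high-K works, go back to the full experiment and mark the three flat runs as buffer failures. If neither works, remake the remaining shared stocks, starting with calcium and magnesium, or borrow saline known to work. Also compare your recent control Cts for hr38 with April's, since earlier Cts would mean the controls are being activated and hiding the induction.

Once a batch works, keep some back to run alongside its replacement.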